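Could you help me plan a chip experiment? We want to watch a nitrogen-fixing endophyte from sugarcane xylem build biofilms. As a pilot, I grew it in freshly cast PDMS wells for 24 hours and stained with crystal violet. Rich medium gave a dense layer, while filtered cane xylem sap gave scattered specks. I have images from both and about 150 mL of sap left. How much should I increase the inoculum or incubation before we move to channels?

Your wells are bare silicone, whereas this organism lives against cellulose-rich vessel walls. Cells in sap may attach poorly to an artificial surface even if they cover it in rich medium. Extra cells or time would leave that mismatch in place, so first try carboxymethyl cellulose (CMC) anchored with dopamine.

1. Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5. Add one-third volume of ethanol and activate with one molar equivalent of DMTMM for 15 minutes. Add 0.7 equivalents of dopamine hydrochloride and stir for one day in darkness at room temperature.
2. Dialyze for two days against 1% NaCl and three against water. Freeze-dry and store at −20°C. Check absorbance at 280 nm against standards, expecting about 2.5 dopamine groups per 100 glucose units.
3. Prepare 0, 5, 10 and 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Cover the well bottoms overnight at 37°C and rinse three times. Expect 20 mg/mL to work best.
4. Verify the coating with Calcofluor White or the water contact angle, which should roughly halve on PDMS.
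5. Inoculate sap and rich medium on every surface at OD600 0.1 and incubate for 24 hours at 28°C. Measure growth to detect starvation. Give each combination a cell-free blank, since negatively charged CMC may bind the dye.
6. Remove the culture, stain with 1% crystal violet for 25 minutes, and wash three times. Divide stained area by total area in at least ten fields per condition, and repeat with independent cultures.

Use the coating that best separates cultures from blanks. The evidence is thin, and any benefit could come from wettability or dopamine, so let your own comparison decide. In channels, start with slow flow, which may support more biofilm than stagnant sap or fast flow.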